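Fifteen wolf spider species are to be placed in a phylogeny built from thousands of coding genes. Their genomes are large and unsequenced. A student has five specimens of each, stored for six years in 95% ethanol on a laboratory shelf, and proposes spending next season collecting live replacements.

The 95% ethanol matters, because dehydration probably slows RNA breakdown.

What should precede recollecting? The student should pilot transcriptomes by grinding blotted whole spiders over liquid nitrogen, extracting with 900 µl of TRIzol and 8 µl of glycogen, and sequencing amplified cDNA from the best extracts.

Why could this save a season? Overlapping fragments suffice for assembly, so thousands of shared genes and BUSCO recovery approaching 90% are realistic.

Why keep spares? Grinding destroys the specimen, a voucher is needed, and the failure rate is unknown.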